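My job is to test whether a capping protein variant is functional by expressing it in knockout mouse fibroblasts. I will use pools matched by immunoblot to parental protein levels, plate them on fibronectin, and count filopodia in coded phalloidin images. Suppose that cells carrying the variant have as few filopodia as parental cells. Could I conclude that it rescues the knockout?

Overexpression might let a feeble variant pass, but matching the protein levels takes care of that.

What bothers me is that success would be an absence, seen under a single culture condition. Whenever the condition can produce that absence by itself, working and broken versions give the same answer.

My condition is a strongly adhesive coating. The knockouts grip it through enlarged adhesions, and the resulting membrane tension probably keeps filopodia from emerging. Even a dead variant could therefore give parental counts, and I would wrongly call it functional.

So I could not claim rescue. Fibronectin hides the excess filopodia that these knockouts show on bare glass or poly-L-lysine, and I need to vary adhesion before a low count means anything. I will make those two surfaces my main tests, starting with 0.01% poly-L-lysine for 30 minutes and water rinses, and retain fibronectin for comparison. Each surface will get parental cells and two knockout clones carrying empty vector, normal protein or the variant, all in the same serum. After checking by time-lapse that the projections really extend, I will score rescue only on a surface where empty-vector knockouts clearly have more filopodia than parental cells.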